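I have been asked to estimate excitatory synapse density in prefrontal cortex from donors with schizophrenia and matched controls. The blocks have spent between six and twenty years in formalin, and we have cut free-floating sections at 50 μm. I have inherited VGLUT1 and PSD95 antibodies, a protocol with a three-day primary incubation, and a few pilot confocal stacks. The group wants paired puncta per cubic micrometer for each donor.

The natural first move would be to stain everything once and start counting. But in tissue this old, three days may label only the surfaces, and I would record the unlabeled interior as having few synapses. I need even labeling before a density means anything.

I will first put the sections in phosphate-buffered saline under ultraviolet light for 18–24 hours, so that autofluorescence hides fewer dim puncta. After permeabilizing and blocking, I will shake them in primary at 1:200 for 72 hours at 4 °C. The essential step is then to replace that solution with fresh primary for another 72 hours, which often rescues the labeling without retrieval or clearing. Washing and two hours of secondary follow. If we move to 100 μm, I will use three primary and two secondary rounds.

The evidence is mostly qualitative, so I will try one, two and three rounds on neighboring sections from our oldest block, alongside no-primary controls. The shortest schedule giving convincing puncta evenly through the stack is the one I will use for counting.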